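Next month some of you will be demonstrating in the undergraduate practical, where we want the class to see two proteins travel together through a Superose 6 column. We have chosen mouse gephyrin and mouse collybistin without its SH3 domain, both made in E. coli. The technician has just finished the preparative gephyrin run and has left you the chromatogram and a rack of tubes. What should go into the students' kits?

A sizing column shows you only those complexes that last the journey. Weak partners separate on the way and emerge as though they had never met. That is the trace your class will get from clean gephyrin trimers in plain buffer, even though collybistin has lost its SH3 domain. Stable assembly probably needs gephyrin's E domains to dimerize, and trimers hold that back.

So go to the rack and rescue the early tubes, around 1.2 MDa, which look like aggregate. Keep those higher oligomers apart from the trimers, around 315 kDa. Give the students both pools, plus Folch fraction I brain lipids dissolved in 1% dodecyl maltoside. Have them mix each pool with collybistin, with and without lipid, at about 17 µM each, leave it on ice for 30 minutes, spin and inject.

They should watch the void, apparently above 5 MDa. Higher oligomers get there unaided, trimers need lipid, and higher oligomers with lipid give the most. Rehearse with your own batch, including each protein alone with lipid, since few conditions have been explored.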